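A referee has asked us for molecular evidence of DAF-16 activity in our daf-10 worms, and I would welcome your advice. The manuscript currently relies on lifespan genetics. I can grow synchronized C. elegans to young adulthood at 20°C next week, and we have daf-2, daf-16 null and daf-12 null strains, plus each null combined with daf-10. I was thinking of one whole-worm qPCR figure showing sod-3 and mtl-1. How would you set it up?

Center the figure on genes that DAF-16 represses. In young daf-10 adults, your two reporters will probably sit near wild type even though the longevity needs daf-16. Most of the signature shared with daf-2 is downward, typically by two- to fivefold.

1. Measure dod-24, dod-17, C32H11.4 and T19D12.4. For the induced class, use sodh-1, which is less well confirmed, along with sod-3 and mtl-1. Include daf-2 as the positive control.
2. Grow at least three biological replicates of every strain, including wild type, on identical bacteria.
3. Normalize to several reference genes and plot mean −ΔΔCt separately for each class. A coordinated decrease is consistent with activation even without induction.
4. Compare daf-10 with wild type, and each double with its corresponding null. Claim DAF-16 dependence only where the effect shrinks without daf-16 and the interaction is significant by two-way ANOVA on ΔCt. The first three genes also need DAF-12 for repression, so show that comparison too.

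This panel derives mainly from one allele at one age, which makes step 4 essential. Tell the referee that whole-worm RNA could miss tissue-restricted induction.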